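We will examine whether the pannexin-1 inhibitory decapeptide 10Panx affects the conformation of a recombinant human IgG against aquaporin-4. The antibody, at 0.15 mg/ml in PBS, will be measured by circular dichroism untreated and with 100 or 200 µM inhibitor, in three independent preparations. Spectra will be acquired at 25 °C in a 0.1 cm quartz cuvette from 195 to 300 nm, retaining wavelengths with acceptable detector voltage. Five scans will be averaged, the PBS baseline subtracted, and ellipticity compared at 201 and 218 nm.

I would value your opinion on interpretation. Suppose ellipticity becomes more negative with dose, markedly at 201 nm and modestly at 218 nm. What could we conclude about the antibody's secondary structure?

Let's suppose we report that the antibody becomes disordered and turn out to be wrong, despite clean baselines and three agreeing preparations. Working backwards, we reach the subtraction. Removing PBS leaves the antibody plus the inhibitor, and 10Panx is a chiral peptide with its own circular dichroism.

Is there enough to matter? At about 1,240 Da, 100 and 200 µM correspond to 0.12 and 0.25 mg/ml, against 0.15 mg/ml of antibody. We are adding roughly one to two times as much peptide backbone as we meant to measure. A free decapeptide will probably be largely disordered, giving a strong negative band near 200 nm and a weak negative signal at 218 nm. Taking a rough residue ellipticity of −10,000 deg cm²/dmol, we get −10 to −20 millidegrees near 201 nm, while the IgG contributes only a few. The peptide alone could therefore supply both the shape and the dose dependence.

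We should also consider absorption by chloride and peptide, which makes 201 nm noisy. Our voltage cutoff largely handles that, but it cannot tell us which molecule produced a signal.

So we could conclude nothing yet about the antibody's secondary structure, and the likeliest reading is an unchanged IgG spectrum with the peptide's spectrum added. We should record 10Panx alone at 100 and 200 µM in matched buffer and vehicle, then subtract each from its mixture in raw millidegrees before normalising. If the corrected spectra overlay the untreated antibody, there is no detectable change. A reproducible residual would suggest an interaction, although we would still need to establish whether the antibody or the bound peptide had changed shape.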